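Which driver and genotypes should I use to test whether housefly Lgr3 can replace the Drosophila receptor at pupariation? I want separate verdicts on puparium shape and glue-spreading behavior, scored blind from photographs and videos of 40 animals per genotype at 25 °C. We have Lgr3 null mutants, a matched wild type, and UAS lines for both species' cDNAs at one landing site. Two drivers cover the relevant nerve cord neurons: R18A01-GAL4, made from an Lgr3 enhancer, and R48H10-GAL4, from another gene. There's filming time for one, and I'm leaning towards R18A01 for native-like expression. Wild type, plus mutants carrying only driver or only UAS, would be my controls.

Both drivers cover the relevant neurons, and the comparison that matters is between two cDNAs expressed under the same driver. Native-like expression therefore buys less than it first appears to, particularly since an enhancer fragment amplified through GAL4 will not reproduce native receptor levels. What I need most is a driver that permits rescue of both traits by the Drosophila receptor.

R18A01 introduces an extra piece of Lgr3 regulatory DNA into an experiment about Lgr3 function. Its activity might depend on the pathway that the null disrupts, or the transgene might disturb the relevant neurons, for instance by competing for their regulatory factors. Those are risks I cannot establish from these facts, but R48H10 reaches the same cells with less connection to the gene under test.

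Would the proposed controls reveal a troublesome driver? Mutants carrying only the driver would expose unintended rescue. They would not expose interference with glue spreading, because those animals should already fail to do it. A driver could thus permit normal puparium shape while blocking the behavior, and I would discover only after filming that neither receptor could give a behavioral verdict. Any driver stock could have such a defect, so it is worth watching a few carriers with functional Lgr3 first, which needs no filming slot.

The shared landing site removes position differences between the cDNAs, and separate UAS-only mutants cover leaky expression. For each trait, housefly rescue must exceed those baselines, and housefly failure is informative only where the Drosophila cDNA succeeds. Forty animals scored blind should resolve substantial rescue, though not subtle inequivalence.

I would use R48H10, first watching about ten driver carriers with functional Lgr3 pupariate. If they spread glue normally, proceed; if not, outcross the stock and hold filming until they do. Then film six genotypes: matched wild type, the null with R48H10 alone, the null with each UAS alone, and the null with R48H10 driving each species' cDNA.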